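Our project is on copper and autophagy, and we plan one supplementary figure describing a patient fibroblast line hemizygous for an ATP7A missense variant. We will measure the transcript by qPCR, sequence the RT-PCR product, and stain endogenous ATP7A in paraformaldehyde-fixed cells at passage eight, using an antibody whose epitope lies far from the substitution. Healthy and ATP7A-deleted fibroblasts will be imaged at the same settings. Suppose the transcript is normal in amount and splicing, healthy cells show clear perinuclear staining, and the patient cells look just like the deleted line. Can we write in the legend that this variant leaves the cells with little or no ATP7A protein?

The stain tells me where accessible epitope is concentrated enough to rise above background. I need to decide whether losing that signal requires losing the protein.

The healthy and deleted lines show that the antibody works and that the perinuclear signal is ATP7A, and identical settings rule out an exposure difference. The substitution is far from the epitope, so direct loss of antibody binding is unlikely. Normal transcript amount and splicing exclude an RNA defect, but leave the fate of the protein open. Degradation of a misfolded missense product would certainly fit.

However, endogenous ATP7A is easy to see largely because it is packed into the trans-Golgi network. The same number of molecules spread through the endoplasmic reticulum, small vesicles or the plasma membrane of a large, flat fibroblast would be far dimmer per pixel, and could disappear into the background of fixed cells. Missense variants of ATP7A can cause exactly this, through retention in the endoplasmic reticulum or altered trafficking. Copper also drives ATP7A out of the Golgi, and fibroblasts with defective ATP7A accumulate copper, so a variant that still responds to it could be dispersed even in ordinary medium.

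Does the resemblance to the deleted line exclude that? It would only if I knew that a normal amount of dispersed protein was detectable at these settings, and neither control tells me so. The distinction matters for a copper and autophagy project, because absent protein and mislocalised protein could have different consequences for the cell.

I would not write “little or no ATP7A protein” on this evidence, since there is a substantial risk of mistaking redistribution for loss. I would run an immunoblot of whole-cell lysates from all three lines, without boiling, which can aggregate this membrane protein. If the band is absent or greatly reduced, the claim stands. Until then, the legend should say that perinuclear ATP7A staining was not detected in the patient cells.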